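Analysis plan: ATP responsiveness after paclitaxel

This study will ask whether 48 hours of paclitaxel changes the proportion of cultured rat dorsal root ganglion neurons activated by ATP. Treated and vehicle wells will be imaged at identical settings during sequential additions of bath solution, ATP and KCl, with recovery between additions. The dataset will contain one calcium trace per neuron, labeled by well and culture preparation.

Response amplitude, ΔF, will be the smoothed peak minus the baseline immediately before each addition.

The responder threshold will have a fixed upper limit. If paclitaxel makes neurons sensitive to fluid movement, the bath control will contain real transients, and an unrestricted threshold would discard ATP responses in the most sensitized wells. Sharing that threshold between groups would only spread the loss.

Before any treatment comparison, we will pool bath responses from vehicle wells across preparations and place the limit, C, above their noise and below clear KCl responses. Using all neurons in each well, we will calculate:

threshold = min(mean bath ΔF + 3 × SD of bath ΔF, C)

The primary outcome will be the percentage whose ATP ΔF exceeds this threshold. The percentage whose bath ΔF exceeds C will be a separate outcome describing mechanical sensitivity.

Because support for this rule comes from one culture system, we will test plausible alternative values of C. We will also repeat the comparison in bath-negative neurons, a selected subset, and check specificity with a purinergic antagonist.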